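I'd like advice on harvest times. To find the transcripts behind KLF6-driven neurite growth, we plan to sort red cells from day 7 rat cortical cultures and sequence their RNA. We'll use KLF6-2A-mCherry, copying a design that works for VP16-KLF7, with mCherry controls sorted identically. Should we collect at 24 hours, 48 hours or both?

Sorting stress is the usual objection, but your controls will share it. Before timing a response, though, ask whether your version of the protein produces it. You're altering a factor to make it traceable, on the strength of a relative's performance, and such tolerance doesn't reliably run in families.

In these neurons, the 2A-mCherry design can erase most of KLF6's growth effect, despite suiting VP16-KLF7. Why is unknown, and I can only suspect that the relevant transcripts suffer too. If they do, either harvest would give you an incomplete list, which you might put down to bad timing.

Switch to untagged KLF6 with its stop codon, and sort on a separate EGFP plasmid, mixed at one part to four parts KLF6. Use EBFP in the same backbone for controls, with total DNA matched. Check by immunostaining that green cells have extra KLF6. Then collect at both times, keeping sister wells until the third day to confirm longer neurites before you pay for sequencing.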